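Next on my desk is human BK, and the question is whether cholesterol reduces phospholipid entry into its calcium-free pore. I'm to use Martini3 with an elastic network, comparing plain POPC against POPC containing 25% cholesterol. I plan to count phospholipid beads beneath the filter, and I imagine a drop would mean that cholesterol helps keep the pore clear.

A drop might apply only to a hydrated cavity. The calcium-free Aplysia channel, with intersubunit elastic bonds, retains water in Martini3 that it usually loses atomistically. Forcing that water out lets much more lipid in and almost levels POPC with 3:1 POPE:POPS. My species and mixture differ, so I'll first compare water and lipid counts with atomistic human BK without calcium. If that pore alone dewets, I'll approximate it with water-excluded runs in both membranes, keep matched wet controls, and report cholesterol's effect for each separately.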